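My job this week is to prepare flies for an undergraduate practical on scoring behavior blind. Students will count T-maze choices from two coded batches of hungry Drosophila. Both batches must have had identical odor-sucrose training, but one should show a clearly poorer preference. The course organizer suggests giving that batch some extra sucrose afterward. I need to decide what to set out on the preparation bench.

Reusing the maze's sugar tubes would be easiest, but would probably give students two indistinguishable batches. I need agar vials like the flies' housing, lined with dried sucrose paper and kept away from odor bottles, because a new smell protects the memory. These work even after training in vials, so a change of scene is not the cause. Three hours after training, one batch gets five minutes there and the other gets plain paper. Both then rest on agar until hour six. The evidence is limited, so I will rehearse before class.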